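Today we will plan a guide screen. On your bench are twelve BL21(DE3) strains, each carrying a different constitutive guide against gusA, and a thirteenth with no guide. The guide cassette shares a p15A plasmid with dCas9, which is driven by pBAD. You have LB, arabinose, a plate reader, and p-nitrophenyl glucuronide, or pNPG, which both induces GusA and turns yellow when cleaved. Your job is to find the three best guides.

Most of you would reach for 0.2% arabinose. Leave that bottle on the shelf. That much keeps GusA low even with glucuronide present, probably because of catabolite repression, so a useless guide can look excellent. Could you give the control arabinose too? Yes, but then you would be comparing small numbers with other small numbers.

Fortunately, pBAD is never completely off. In a construct like ours, expect its leak to support about 100-fold repression with a good guide, even if dCas9 barely shows on a Western blot.

Begin with three guides that bind the non-template strand within about 500 bases of the start codon. Add the no-guide strain, and a gusA deletion if we have one. Dilute overnights 1:50 into LB with antibiotic and 1 mM pNPG, adding no sugar. Make one more no-guide tube without pNPG. Resist using 2–5 mM, which slows growth.

After three hours at 37°C, wash away the yellow product, note the OD600, and permeabilize with SDS and chloroform. Why not simply read the culture's color? Your guides also silence the downstream transporter, so that color partly reports uptake.

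Combine 20 µL of cells with 80 µL of 1.25 mM pNPG in 20 mM HEPES, 150 mM NaCl, pH 7.5. Read at 405 nm each minute at 37°C. Multiply the linear slope per minute by 1000, then divide by the product of 0.02 mL and OD600. Those are your units. Induced control units over guide units gives fold knockdown.

You want pNPG to lift the control about a hundredfold and good guides to undo most of that. Then you can screen all twelve, still without arabinose. If none works well, creep upward from tiny arabinose doses, checking that the control holds, because we know of no guaranteed safe dose. You could also put dCas9 behind the gusA promoter. Repeat this pilot whenever the plasmid, host, or medium changes, and choose a tighter promoter when timing matters.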